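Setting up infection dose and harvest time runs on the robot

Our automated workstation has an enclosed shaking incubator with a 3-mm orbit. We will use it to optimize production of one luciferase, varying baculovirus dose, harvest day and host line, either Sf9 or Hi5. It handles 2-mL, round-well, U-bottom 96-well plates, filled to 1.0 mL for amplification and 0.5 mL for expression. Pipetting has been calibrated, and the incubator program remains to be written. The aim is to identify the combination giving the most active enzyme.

Most people would begin by growing healthy Sf9 at 800, 900 and 1,000 rpm and programming the gentlest speed that gave good counts. All three may pass, yet all are too slow for the real run. Hi5 and infected Sf9 are bigger, and a 25% gain in diameter means roughly 60% faster sinking. An apparent effect of host, dose or harvest day could then reflect which cells stayed suspended.

1. Verify the 3-mm orbit diameter and program 1,200 rpm for all culture stages, from growth and transfection through amplification and expression. This is the decisive setting. Include no slowdown after infection, because that is when Sf9 become harder to suspend.
2. Select 27 °C and about 70% relative humidity, and use breathable seals. Schedule the last harvest by about day four so that evaporation does not become another variable.
3. Qualify the program with Hi5 and visibly enlarged, infected Sf9 at the intended fills, since these settle most readily. Inspect the bottoms as soon as motion stops. Have the robot promptly sample near the surface, mix, and sample at the same height. More cells in the second sample indicate settling.
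4. Center any speed comparison on 1,200 rpm, with 1,000 and 1,400 on either side. Accept a setting only if it leaves no deposit, maintains viability and does not wet the seal. The recommendation has only one laboratory behind it, and its ceiling is unknown.
5. Run flasks alongside as references for titer and yield. Investigate suspension first when replicates scatter. A fluorescent infection reporter identifies weak wells, which a second amplification can bring into line.
6. Requalify for square wells, a different orbit or fills outside 0.5-1.0 mL. Matching a = (2πN/60)² × d/2, where N is rpm and d is orbit diameter in meters, gives only a starting speed because flow patterns also change.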